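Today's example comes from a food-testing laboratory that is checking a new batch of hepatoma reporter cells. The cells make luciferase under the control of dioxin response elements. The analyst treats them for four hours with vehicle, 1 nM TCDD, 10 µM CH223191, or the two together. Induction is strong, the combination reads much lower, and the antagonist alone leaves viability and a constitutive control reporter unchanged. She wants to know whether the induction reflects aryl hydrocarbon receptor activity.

Before interpreting this antagonist, ask which agonist it was up against. Trouble arises with ligands such as SU5416, which largely escapes CH223191 in short hepatoma assays. At 100 nM, that compound can read almost as high with 10 µM antagonist as without it, even though it acts through the receptor. There you would calibrate the antagonist against the agonist and test receptor-deficient cells. Findings on that resistance vary among labs, so check it if you ever use SU5416.

Our analyst, however, used TCDD. This is the standard ligand that CH223191 does inhibit, and her own plate shows that it is sensitive in these cells. Her controls also argue against cell death or general suppression of luciferase. The ordinary reading is therefore correct, and the drop supports receptor-mediated induction.

She divides (combination − antagonist alone) by (TCDD alone − vehicle) to get the fraction retained, and subtracts that from one to get the inhibition. She reports it with a confidence interval from independent runs and carries on. This batch check needs no extra titrations or knockout lines.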